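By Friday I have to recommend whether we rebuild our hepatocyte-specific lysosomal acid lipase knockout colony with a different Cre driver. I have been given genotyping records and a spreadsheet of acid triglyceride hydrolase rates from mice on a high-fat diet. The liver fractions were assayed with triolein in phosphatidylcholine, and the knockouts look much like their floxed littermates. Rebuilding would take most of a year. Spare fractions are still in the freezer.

I cannot condemn the colony on these rates. Lysosomal acid lipase (LAL) is poorly active on phosphatidylcholine (PC) alone, and other liver lipases can keep the total near normal despite successful deletion. Running more mice the same way would settle nothing.

First I will check lysosomal enrichment in both genotypes, since fatty liver separates badly. Then I will rerun the fractions with negatively charged lipids, using 300 µM triolein, 45 µM PC/phosphatidylinositol at 3:1 molar and 17 µM bis(monoacylglycero)phosphate. The old emulsion goes alongside, because evidence for masking is limited and its extent may vary with diet.

With detergent matched, I will test vehicle, 20 µM Lalistat 2 and 20 µM orlistat. Orlistat should remove most activity. Vehicle minus Lalistat gives me LAL, and I will list the remainder separately.

If the charged emulsion reveals a clear loss of LAL, I will recommend keeping the line. Some may persist through other liver cells or uptake from them, so even a modest loss calls for checking recombination in isolated hepatocytes before rebuilding.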